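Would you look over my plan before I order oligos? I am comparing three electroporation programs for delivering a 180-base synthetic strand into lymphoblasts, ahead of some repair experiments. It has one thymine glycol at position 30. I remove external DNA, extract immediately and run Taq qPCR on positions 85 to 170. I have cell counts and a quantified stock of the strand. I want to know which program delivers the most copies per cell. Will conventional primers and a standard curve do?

Yes, they will. Primer placement needs special care when you are distinguishing repaired strands from ones that still contain thymine glycol. Taq's partial bypass then looks like repair, and a primer that covers the lesion and ends one base beyond it improves discrimination. Your amplicon covers 85 to 170, so position 30 never has to be copied. Damaged and repaired strands count equally, as they should for delivery.

Design the pair by your normal rules. Prepare tenfold dilutions of the stock in extract from untreated cells, and check linearity, efficiency and product specificity. Run the samples within that range, alongside no-template wells and cells exposed to DNA without a pulse. The latter will show how much external DNA survives your cleanup.

Fit Ct against log10(copies), then calculate copies = 10^((Ct − intercept)/slope). Scale for the fraction of extract assayed and divide by the number of cells extracted. Compare the programs across independent electroporations, keeping extraction identical and checking viability before you choose one.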